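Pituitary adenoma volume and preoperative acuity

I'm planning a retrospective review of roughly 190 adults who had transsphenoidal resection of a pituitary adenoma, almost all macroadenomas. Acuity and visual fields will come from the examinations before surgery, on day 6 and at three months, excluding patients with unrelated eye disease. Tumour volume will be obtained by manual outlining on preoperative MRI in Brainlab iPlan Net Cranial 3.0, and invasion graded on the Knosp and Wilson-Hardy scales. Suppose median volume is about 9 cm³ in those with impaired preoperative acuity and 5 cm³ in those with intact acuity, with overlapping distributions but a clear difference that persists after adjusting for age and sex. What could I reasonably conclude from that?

A macroadenoma growing upward out of the sella compresses the optic chiasm and nerves. Fields are usually affected first, and acuity falls as compression involves the fibres serving central vision. Larger tumours are more likely to reach and distort those structures, so the difference runs in the expected direction.

Manual outlining involves judgement, so could the tracing have produced the gap? Macroadenomas are large and mostly well delineated on MRI, with disagreement concentrated at edges such as the cavernous sinus. As a rough estimate, observers might differ by 10–20%, or about 0.5–2 cm³ at these sizes, whereas your medians differ by 4 cm³, or 80%. Tracing variation unrelated to acuity would add scatter and tend to weaken the association. To create it, outlines would have to be consistently and substantially more generous in the impaired patients, and nothing in your design suggests that. Tracing variation is therefore too small to change the interpretation.

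The overlap also makes anatomical sense. A tumour can gain considerable volume by growing into the sphenoid or cavernous sinus while sparing the chiasm, and a smaller one growing directly upward can impair vision. Chiasm position and duration of compression vary too. Your adjustment makes age and sex unlikely explanations, and excluding unrelated eye disease removes another source of poor acuity. This comparison concerns vision before surgery, so recovery is a separate question for your day 6 and three-month data.

You could reasonably conclude that, among adults undergoing resection of predominantly macroadenomas, larger tumour volume is associated with impaired preoperative acuity independently of age and sex, consistent with greater compression of the visual pathway. Report the medians with interquartile ranges and the adjusted odds ratio with its confidence interval. Volume is a meaningful marker of risk, although it will not reliably classify an individual patient.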